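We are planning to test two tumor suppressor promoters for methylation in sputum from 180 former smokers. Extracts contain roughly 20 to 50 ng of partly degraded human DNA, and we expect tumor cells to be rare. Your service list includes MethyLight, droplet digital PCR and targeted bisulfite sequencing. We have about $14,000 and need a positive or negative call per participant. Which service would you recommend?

I would recommend droplet digital PCR, with both promoters and a reference measured in the same reaction if the assays and instrument allow. It counts rare methylated molecules directly, which makes a positive or negative threshold easier to defend than a late qPCR signal.

Your budget allows about $78 per participant, so ask for a quote covering conversion, assay setup, controls and roughly 10% repeats. If that exceeds $14,000, multiplex MethyLight is a sound, cheaper alternative, though borderline calls are less clear. Sequencing is mainly worthwhile if you need individual CpG patterns or many more genes.

Your extracts hold about 6,000 to 15,000 genome copies, and degradation and conversion may leave only a few thousand. A realistic detection limit is therefore around 0.1 to 0.5%. Keep amplicons under about 100 bp and load most of each converted sample across two wells, pooling the counts. Check that your concentrations come from human-specific qPCR, since sputum contains plenty of bacterial DNA.

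Start with a pilot of about 20 spare or high-yield samples, plus unmethylated controls and a dilution series. Then fix the calling rule, for example at least three positive droplets and a level above background for either promoter, with low reference counts reported as insufficient. Include cancer-free former smokers when setting that threshold if your aim is cancer detection, because they can carry real methylation too.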